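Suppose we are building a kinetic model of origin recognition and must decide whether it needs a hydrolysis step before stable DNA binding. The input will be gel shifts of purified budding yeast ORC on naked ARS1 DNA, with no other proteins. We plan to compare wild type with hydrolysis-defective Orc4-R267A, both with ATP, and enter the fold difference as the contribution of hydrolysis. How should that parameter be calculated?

Begin with what a lane measures. DNA carrying one ORC runs as a shifted band, so the bound fraction is f = shifted/(shifted + free). Keep ORC below saturation, because differences in binding disappear as f approaches one.

Define stimulation as S = f(with nucleotide)/f(without nucleotide). For wild type with ATP, S is about seven. Write this as S = N × H, where N is the gain from having nucleotide bound and H is any further gain from hydrolysing it. Your model needs H.

To isolate H, you must divide by a condition that keeps N and removes hydrolysis. The proposed calculation assumes that Orc4-R267A provides this condition, and that assumption fails. The mutant blocks hydrolysis but also loses ATP-stimulated binding in gel shifts, giving S near one. The entire sevenfold gain would therefore be assigned to H.

Wild-type ORC with ATPγS keeps the stimulation while suppressing hydrolysis. Assuming little of the analogue turns over, H ≈ f(wild type, ATP)/f(wild type, ATPγS). Obtain these terms as follows.

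1. Prepare wild-type reactions with ATP, ATPγS and no nucleotide. Treat the last with 0.25 U of apyrase before adding ORC.
2. Add a Walker A mutant to show ATP-independent binding, and a probe with a disrupted ORC site to show specificity.
3. Calculate f from the single-ORC band, and normalise to wild type with ATP on the same gel.
4. Calculate S for each nucleotide, then H.
5. Measure ATPγS turnover in long incubations, since it is slowly hydrolysed. If turnover is substantial, try a shorter incubation first.

Binding is about equal with the two nucleotides, so H is close to one. This reasoning does not extend to helicase loading, where ATPγS also inhibits Cdc6 and Mcm2–7. Model origin binding as stimulated by ATP, with no required hydrolysis step.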